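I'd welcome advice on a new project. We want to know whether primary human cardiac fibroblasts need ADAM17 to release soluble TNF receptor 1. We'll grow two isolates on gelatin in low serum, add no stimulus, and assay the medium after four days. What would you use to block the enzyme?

You're measuring a slow accumulation, so whatever you use must be effective against that process throughout. Unless you know that it is, an unchanged total can't clear the suspected enzyme.

The customary choices, BB-94 and GM6001, can miss ADAM17-dependent shedding of this kind. They do so with FAS in vascular smooth muscle cells, despite high doses and daily replacement, for reasons still unknown. That is just one substrate in one cell type, but I'd suspect that they could understate ADAM17's role in your fibroblasts too.

I would settle it with stable knockdown, and never exclude ADAM17 on drugs alone. Introduce two independent lentiviral shRNAs and a non-targeting control, select, and verify depletion on days zero and four. If ADAM17 matters, both should lower soluble receptor per cell. Back this up by overexpressing TIMP-1, TIMP-2 and TIMP-3 individually, at virus doses that don't activate caspase-3. Only TIMP-3 should inhibit if ADAM17 is responsible.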